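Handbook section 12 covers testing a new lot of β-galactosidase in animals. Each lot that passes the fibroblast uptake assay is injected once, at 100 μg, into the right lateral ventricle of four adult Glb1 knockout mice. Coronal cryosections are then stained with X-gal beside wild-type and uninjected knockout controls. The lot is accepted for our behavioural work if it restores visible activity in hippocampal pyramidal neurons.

1. Inject on Monday and harvest on Wednesday, a full 48 hours later. Neurons become positive much later than cultured cells, and first-day staining lies mainly around vessels.
2. Harvest any extra mice on Thursday or Friday. The onset is only loosely established, so these guard against slower arrival.
3. Grade the pyramidal layer apart from vessels, because only neuronal staining meets the criterion.
4. Never reject a lot on a Tuesday brain. Its neurons may not have accumulated enough enzyme yet, so repeat with a longer wait.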